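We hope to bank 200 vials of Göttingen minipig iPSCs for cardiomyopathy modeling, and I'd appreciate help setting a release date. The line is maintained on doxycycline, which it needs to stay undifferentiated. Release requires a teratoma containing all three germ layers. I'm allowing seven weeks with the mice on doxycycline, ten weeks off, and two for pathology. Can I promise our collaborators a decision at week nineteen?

You may need the pathologist much sooner. Doxycycline-dependent pig grafts can regress within days of losing the drug, even after your seven-week induction, so waiting ten more weeks could make you reject the bank for lack of tissue. The precedent is a single line and is anecdotal, but checking takes only calipers. Keep the induction, measure daily after withdrawal, and harvest within about a week if the tumors shrink. Otherwise, let them mature. Tell your collaborators week ten to nineteen, and base release on finding three donor-derived lineages.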